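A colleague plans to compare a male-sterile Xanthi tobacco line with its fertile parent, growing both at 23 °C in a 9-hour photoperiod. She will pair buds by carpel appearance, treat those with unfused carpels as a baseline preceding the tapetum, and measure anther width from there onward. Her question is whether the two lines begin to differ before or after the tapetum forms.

Matching buds by their carpels is customary, but it assumes that an open pistil means no tapetum, and that is false for this parent under these conditions. Its inner tapetum can be present some two days before the tips fuse, making a bud −6 by the pistil and −5 by the anthers. A difference in her baseline could thus be read as preceding the tapetum when it actually follows it. Whether the sterile line has the same timing remains to be seen.

She should section the buds she measures and enter carpel fusion, inner tapetum and outer tapetum as independent characters. Each line should be sampled from several plants, over pistil lengths of roughly 0.5–1.5 mm, with several buds whose tips have almost closed.

Pistil length is a reasonable first scale for lining up the two series, provided the sectioned stages fall in order along it. It barely moves from 0.6 mm around inner tapetum onset, however, so it does not spare her the histology. I recommend proceeding with the baseline redefined from anther sections in both lines.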